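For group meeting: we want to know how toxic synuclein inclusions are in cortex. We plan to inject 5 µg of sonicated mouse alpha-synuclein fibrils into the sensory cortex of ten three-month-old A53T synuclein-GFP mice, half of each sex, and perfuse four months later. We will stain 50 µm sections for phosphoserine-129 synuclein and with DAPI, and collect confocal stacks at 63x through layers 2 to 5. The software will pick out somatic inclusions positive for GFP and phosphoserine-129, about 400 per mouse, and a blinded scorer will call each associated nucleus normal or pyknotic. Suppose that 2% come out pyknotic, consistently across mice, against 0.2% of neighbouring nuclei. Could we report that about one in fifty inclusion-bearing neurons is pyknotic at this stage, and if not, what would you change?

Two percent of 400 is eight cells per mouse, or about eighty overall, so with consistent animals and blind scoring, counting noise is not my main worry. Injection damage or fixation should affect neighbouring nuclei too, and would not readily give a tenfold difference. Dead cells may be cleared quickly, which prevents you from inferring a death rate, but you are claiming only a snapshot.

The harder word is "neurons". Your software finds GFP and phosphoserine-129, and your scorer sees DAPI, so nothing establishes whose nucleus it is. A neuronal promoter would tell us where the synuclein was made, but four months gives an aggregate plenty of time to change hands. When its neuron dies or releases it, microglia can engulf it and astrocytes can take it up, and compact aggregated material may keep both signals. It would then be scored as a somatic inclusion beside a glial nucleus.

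The opposite case matters as well, in which an inclusion lacks one signal and is never scored. Your software demands a phosphate modification from cells whose death you are trying to count. That is harmless only if dying cells are as likely to show it as healthy ones, and your data cannot test this, because the rejected objects never reach the scorer.

I could not tell from the design whether such objects exist. There is experimental evidence in these mice, though limited, that a small subset of GFP inclusions lacks phosphoserine-129, and that these often lie beside pyknotic nuclei, for reasons still unexplained. With only eight events per mouse, a few missed cells would matter. It has also turned out that most late inclusions are in astrocytes, which long outlive affected neurons. Both effects can make neuronal toxicity look too low.

So I would not report one in fifty. Call inclusions by intense, compact or flame-shaped GFP with the phosphoserine channel hidden, setting thresholds on unseeded transgenic tissue. Then score pyknosis, phosphoserine-129 and identity, using NeuN, GFAP and Iba1 on adjacent sections. Keep unlabelled cells as their own group, since dying neurons can lose NeuN. Splitting each mouse's result by cell type and phosphorylation will show how much the original rule missed.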